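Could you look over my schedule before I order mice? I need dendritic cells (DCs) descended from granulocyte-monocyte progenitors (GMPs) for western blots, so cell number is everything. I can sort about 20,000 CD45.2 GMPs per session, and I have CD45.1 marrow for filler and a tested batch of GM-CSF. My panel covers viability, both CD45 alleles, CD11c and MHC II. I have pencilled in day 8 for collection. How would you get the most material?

The customary collection on days 6–9 would come one to two weeks too soon for your cells. It catches DCs from monocyte-dendritic cell progenitors, which peak by about day 7. GMP-derived DCs reach their maximum after week two, apparently because they pass through several intermediate stages. Heavier seeding does not remove that wait.

Set aside 21 days. Put 500–1,000 GMPs and 50,000 filler cells in each well of a 24-well plate, and exchange half the GM-CSF medium every three to four days.

Pencil in days 16–21 instead, but treat that as an estimate, since the evidence comes from a single laboratory. On your first run, sacrifice replicate wells on days 7, 14, 17 and 21. Multiply the live count by the CD45.2 fraction and then by the DC fraction within that gate. The largest product identifies your collection day.

Lift the cells by gentle pipetting only, and sort live CD45.2+ CD11c+ MHC II-high events. Add CD32b to your panel, after checking that your Fc block does not mask it. Most of your DCs should be positive.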